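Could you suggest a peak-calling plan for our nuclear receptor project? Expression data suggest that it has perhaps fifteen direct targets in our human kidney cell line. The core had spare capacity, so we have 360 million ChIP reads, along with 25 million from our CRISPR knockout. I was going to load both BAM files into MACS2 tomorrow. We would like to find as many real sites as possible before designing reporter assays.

Cut the ChIP library into random subsets near your knockout's depth before calling peaks. At your imbalance, relying on MACS2's own scaling could lose around half the sites.

1. With duplicates still present, run `samtools view -b -s 1.08` using seeds 1 through 5 before the decimal point. Each subset will hold about 29 million reads.
2. Call each against the knockout at q = 0.05. Support for this approach is thin, so run the intact library for comparison, and set its list aside if it is shorter.
3. Obtain fragment length L from strand cross-correlation, then repeat the subset calls with `-p 0.001 --scale-to large --nomodel --extsize L`.
4. Compare every pair of relaxed lists by irreproducible discovery rate, keeping peaks that consistently pass 0.01. A match with the default subset calls suggests that your cutoff is hiding little. If they differ, vary the subset depth.
5. Browse both tracks near suspected targets, and list weak extras separately.

Before building reporters, verify the sites by ChIP-qPCR against the knockout, because all five subsets share one library's artifacts.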